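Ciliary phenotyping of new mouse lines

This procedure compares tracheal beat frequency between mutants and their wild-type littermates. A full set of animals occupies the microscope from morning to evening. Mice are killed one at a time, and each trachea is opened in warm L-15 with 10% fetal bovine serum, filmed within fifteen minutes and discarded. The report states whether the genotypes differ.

Excised trachea changes its beat frequency over hours in a bath, slowing in glucose-free salts and speeding up by roughly a third with glucose. Tissue held all day therefore needs a sustaining solution, such as 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, plus controls held equally long. Here each specimen is finished within fifteen minutes, however long the operator's day, so the standard procedure applies.

1. Keep the usual medium, because it supports fresh tissue well and nothing is being stored.
2. Hold the stage at 37 °C, because frequency depends on temperature.
3. Film several fields for one second each at about 300 frames per second, which resolves individual beats.
4. Add 1 µm beads and film for ten seconds at 30 frames per second. Count beating cells and track flow, because a normal frequency can hide poor transport.
5. Average the fields within each mouse, since the animal is the independent unit.
6. Compare genotypes directly. No drift correction is needed, because morning and evening specimens are equally fresh.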